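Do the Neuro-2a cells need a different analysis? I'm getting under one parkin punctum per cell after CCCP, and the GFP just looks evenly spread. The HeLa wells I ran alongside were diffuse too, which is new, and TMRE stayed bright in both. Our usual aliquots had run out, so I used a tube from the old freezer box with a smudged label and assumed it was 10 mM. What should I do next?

Leave the analysis alone and replace the CCCP. Bright TMRE in both lines means the mitochondria didn't depolarize, so parkin had no reason to move. The old tube is probably more dilute than you assumed, degraded or something else entirely.

- Make a fresh 10 mM stock from powder in DMSO (about 2.05 mg/mL), and freeze labeled single-use aliquots at -20 °C, protected from light.
- Test 10 and 20 µM on both lines in your usual medium, using about 20 to 50 nM TMRE. The signal should collapse within 10 to 15 minutes. If it doesn't, check the dilution and try less serum, which binds CCCP.
- Once it does, repeat the experiment with DMSO controls and HeLa alongside. HeLa should show recruitment in one to two hours. Sample Neuro-2a at one, two and four hours, since they may be slower.

If you have no powder, use 10 µM FCCP, or antimycin A plus oligomycin at about 1 to 4 µM each.

This run tells you nothing about Neuro-2a yet. Revisit the analysis only if you can see puncta that the script misses, or just one or two large ones, which can happen when mitochondria bunch together in these small, round cells. Large puncta can shrink or dim without changing the count, so in that case measure total punctum area and punctum-to-cytoplasm intensity per cell.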